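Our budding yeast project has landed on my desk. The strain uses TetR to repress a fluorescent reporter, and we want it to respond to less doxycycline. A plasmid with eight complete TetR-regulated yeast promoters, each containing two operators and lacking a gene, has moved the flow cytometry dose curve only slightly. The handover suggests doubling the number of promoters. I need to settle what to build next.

Before adding repeats, I should try taking the operators out of their promoters. Counting sites alone overlooks how well each one binds. In E. coli, bare operators with spacers sequester TetR better than an equal number in promoters, including promoters without genes. Support in yeast is thin and concerns a related regulator, so I will treat this as a prediction to check.

I will make both architectures with 8, 16 and 32 operators on one backbone. The bare versions will have varied 10–30 bp spacers, no promoter elements and a terminator downstream. I will check plasmid copy number so that I compare equal sites per cell, and use empty vector as my baseline.

If the ranking holds, bare arrays will respond to less doxycycline, at the price of higher background and reduced fold induction. My titration must therefore reach lower doses. Plotting those three properties against site count, separately for each design, will show which counts are equivalent. I will choose the smallest adequate array and inspect its cytometry distributions for added noise.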